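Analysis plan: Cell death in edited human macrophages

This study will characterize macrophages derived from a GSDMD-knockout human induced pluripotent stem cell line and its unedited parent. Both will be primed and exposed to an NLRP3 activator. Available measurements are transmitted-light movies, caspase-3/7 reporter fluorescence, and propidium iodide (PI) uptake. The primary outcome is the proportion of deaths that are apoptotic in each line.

Trigger selection will come first, because it could reverse the conclusion. In GSDMD-deficient mouse macrophages, nigericin can produce a necrotic appearance despite apoptotic caspase activity, probably by disturbing osmotic balance. We therefore prefer 5 mM ATP for morphology. Evidence is limited, differs among laboratories, and may not transfer to human cells. A pilot will compare both triggers against caspase-3 and caspase-8 cleavage, and an NLRP3 inhibitor will test whether the ATP response depends on the inflammasome.

Reporter and 0.1 µg/mL PI will be added two hours before stimulation. Acquisition will include a baseline and continue at four-minute intervals for four hours.

Because pyroptotic cells also activate the reporter, classification will use each cell's interval, defined as PI onset minus reporter onset. Parental intervals will set the window for simultaneity, as no validated cutoff exists.

Apoptosis will require shrinkage, fragmentation, and a positive interval beyond that window, regardless of subsequent rupture. Primary lysis will require swelling and an interval within it. Discordant cells will be reported separately, and reversible blebbing will not count as death.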